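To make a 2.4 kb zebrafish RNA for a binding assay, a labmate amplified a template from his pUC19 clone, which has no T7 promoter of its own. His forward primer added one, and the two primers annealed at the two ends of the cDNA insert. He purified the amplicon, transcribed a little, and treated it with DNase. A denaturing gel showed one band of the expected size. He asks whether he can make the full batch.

Scale up with the same template and reaction conditions, then check a sample of the finished batch on a denaturing gel as usual.

A pUC-derived template needs redesign when the transcribed region crosses the replication origin, where about half of T7 polymerases can stop early. His primers copied only the cDNA insert, so his amplicon contains no origin. The single band can be read at face value as the intended run-off RNA. His preparation was sound, and neither extra cloning nor a different source of DNA is needed.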